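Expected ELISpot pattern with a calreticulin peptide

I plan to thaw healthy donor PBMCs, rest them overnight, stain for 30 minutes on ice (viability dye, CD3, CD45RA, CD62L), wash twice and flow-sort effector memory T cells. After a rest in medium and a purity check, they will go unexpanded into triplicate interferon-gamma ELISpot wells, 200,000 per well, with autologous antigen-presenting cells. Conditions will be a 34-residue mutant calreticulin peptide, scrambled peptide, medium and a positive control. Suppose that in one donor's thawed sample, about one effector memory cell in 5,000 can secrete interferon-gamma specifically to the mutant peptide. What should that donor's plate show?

At one responder in 5,000, a well of 200,000 effector memory cells contains about 40 responders. The autologous antigen-presenting cells can process and present the long peptide, so each responder can make a spot without expansion.

Could the CD3 antibody activate the cells and obscure this signal? That would require sustained receptor cross-linking, which a brief, cold stain followed by washing and rest is unlikely to provide. The control wells also receive the same stained cells.

Expect few spots with medium or scrambled peptide, a strong positive control, and a clear mutant peptide response of roughly 40 spots per well above background, or somewhat fewer because detection is imperfect.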